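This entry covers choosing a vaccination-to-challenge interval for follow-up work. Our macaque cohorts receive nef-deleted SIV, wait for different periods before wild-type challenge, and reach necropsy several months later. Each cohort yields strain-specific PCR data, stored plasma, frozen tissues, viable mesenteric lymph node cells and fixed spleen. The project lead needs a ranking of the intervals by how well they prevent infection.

Establish each animal's infection status with Nef assays before ranking cohorts. An interval that permits infection followed by suppression can score as well by PCR as one that blocks infection.

1. Identify the obvious breakthroughs. Assay serial plasma, tissue DNA and cell-associated RNA for each strain, sparing viable cells. Look for a post-challenge anti-p27 increase, which supports a breakthrough but may be absent in controlled infection.

2. Select Nef peptides exclusive to the challenge virus, because responses to vaccine-encoded fragments say nothing about challenge. Do not use this procedure if the vaccine expresses those epitopes or has restored nef.

3. Measure node T cell memory in every animal, since it can persist after antigen has gone. Apply 15-mers with an 11-residue overlap at 5 µg/ml for about 14 hours, including costimulation and a secretion inhibitor. Label CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

4. Remove background by deducting the medium-only percentage for each cytokine combination. Use 0.01% as the initial cutoff. Increase it for sparse events or higher negative controls, preferably unchallenged vaccinees supplemented with pre-challenge cells.

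5. Examine spleen with an antibody restricted to wild-type Nef. Blind the scorer and include uninfected, vaccine-only and challenge-only sections, because diffuse staining with rare foci is easily misjudged.

6. Tabulate outcomes separately for each interval. Count confirmed challenge viraemia as overt superinfection. Count reproducible Nef responses, staining or trace challenge nucleic acid in aviraemic animals as probable controlled or cleared infection, noting where assays agree. Record no evidence of infection only when all challenge-specific tests are valid and negative and antibody is unboosted. Mark otherwise negative animals indeterminate if results are absent or borderline.

7. Rank intervals by the fraction with no evidence of infection, and show the fraction without challenge viraemia beside it. If the rankings differ, tell the project lead that the choice depends on lightly validated assays of unknown accuracy, and supply the control data. Neither fraction proves sterilising immunity, and Nef traces do not demonstrate ongoing replication.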